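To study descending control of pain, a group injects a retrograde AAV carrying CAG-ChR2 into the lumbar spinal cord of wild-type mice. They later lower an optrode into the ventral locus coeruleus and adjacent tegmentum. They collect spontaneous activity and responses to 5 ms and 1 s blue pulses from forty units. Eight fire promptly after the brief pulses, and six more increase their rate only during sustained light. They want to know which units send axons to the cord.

**Question 1. Which detail decides how the six slow units should be read?**

The promoter decides it. When opsin is restricted to noradrenergic neurons, a consistent rise during long pulses can earn a tag. Those neurons seem to inhibit the cells around them, so a delay mainly signals weak photocurrent, and timing rules waste real projection cells. That picture has mixed support across labs and needs checking locally, for example with histology and collision tests.

CAG, however, is nonselective. Other spinally projecting neurons in the region, including glutamatergic ones, can express the opsin and excite unlabelled cells. A slow response here could be either direct or synaptic, so conventional timing criteria are the right choice.

**Question 2. What steps should the group follow?**

1. They should confirm that each unit is well isolated and measure its baseline rate.
2. They should fix their cutoffs before classifying. Reasonable values to pilot are a latency below 10 ms, jitter below 2 ms and spikes on most trials.
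3. From the 5 ms pulses, they should calculate the median first-spike latency, its standard deviation across trials and the fraction of pulses that evoke a spike.
4. They should compare these responses with light-free windows to exclude chance locking.
5. They should tag units that pass every cutoff and have matching evoked and spontaneous waveforms, using opsin-free animals to assess artefacts.
6. Where an identity is critical, they should stimulate the cord and test whether spontaneous spikes collide with antidromic ones.

**Question 3. What can they conclude?**

Those of the eight prompt units that pass are putative spinally projecting neurons, although the tag does not reveal their transmitter. The six slow units remain outside that group and are described as light-modulated. Some untagged units may also reach the cord, because labelling is incomplete and expression can be weak, but a rate increase alone cannot identify them in this preparation.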